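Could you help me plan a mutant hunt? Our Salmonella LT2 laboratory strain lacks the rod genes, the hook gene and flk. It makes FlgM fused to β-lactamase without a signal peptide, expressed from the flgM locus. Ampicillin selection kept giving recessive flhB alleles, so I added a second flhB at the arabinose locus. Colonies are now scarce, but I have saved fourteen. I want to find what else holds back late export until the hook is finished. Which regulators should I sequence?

Your second flhB copy hides the common mutants, so rare routes to the periplasm now matter. Expect that about half your survivors could be secY (prl) mutants, which send the unchanged reporter through Sec. Sequencing flagellar regulators would never reveal them. Among the rest, suspect a partly defective export pore, especially FliQ.

1. Enlarge the collection. Plate about a billion cells from each of at least ten independent cultures, keeping the extra flhB induced. Try bile-salt agar with 15 µg/mL ampicillin, calibrated against your parent. Replica-plate to remove background, and save both large and small colonies.

2. Delete fliP in a copy of every isolate. This is the decisive test, because resistance that persists is not flagellar. In those isolates, sequence secY and check for deletions joining the upstream flgA signal peptide to the reporter. Linkage to markers near secY, flhBAE and fliE–fliR also sorts them quickly.

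3. Where resistance needed fliP, return to the original isolate and sequence fliP, fliQ and fliR. Separately delete fliK and restore flk. Either change should stop late export in a pore mutant, whereas mutants lacking FlhB's cleaved domain do not need FliK.

4. Measure ampicillin minimum inhibitory concentrations with FlgE-Bla and FliK-Bla in a rodless background. Most pore mutants export these early substrates poorly, although a normal value does not exclude one.

5. If an allele recurs in independent cultures, test whether it is recessive. If so, supply that wild-type gene as well and select again to expose rarer classes.

Do not take FliK dependence as evidence that a structure was built. A faulty pore probably slows FliK enough for it to act on FlhB with nothing to measure, although that slowing is inferred. The expected proportions also rest on limited evidence, so let step 2 establish your own.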